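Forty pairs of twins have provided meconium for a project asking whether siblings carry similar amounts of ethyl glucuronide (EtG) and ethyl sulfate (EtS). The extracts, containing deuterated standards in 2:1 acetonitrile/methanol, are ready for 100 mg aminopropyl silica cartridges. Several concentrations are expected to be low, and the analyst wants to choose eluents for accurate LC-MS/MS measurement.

A loaded cartridge holds three things: EtS, EtG and meconium impurities. Whatever accompanies an analyte into the vial can distort its signal. Ammonia in methanol releases all three, and 5% methanolic formic acid releases the last two together. Clean measurements therefore require three separate exits.

Working in fresh 1 mL portions, condition with methanol and 1% aqueous formic acid, load, wash with methanol and dry for three minutes.

The first exit depends on solvent. In 5:95 ammonium hydroxide (25%)/acetonitrile, EtS leaves while the others remain, plausibly through polar attraction. Save it.

The other two depend on acidity, once that step is complete. Impurities leave in 1% methanolic formic acid, so discard this and a methanol rinse. Dry for three minutes, then save EtG in 3% methanolic formic acid.

Because the saved liquids would form signal-suppressing ammonium formate, evaporate them individually under nitrogen at 50 °C. Redissolve in 100 µL of 0.1% aqueous formic acid and use meconium calibrators.

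These boundaries rest on narrow evidence, so locate both analytes in every fraction from spiked meconium first.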